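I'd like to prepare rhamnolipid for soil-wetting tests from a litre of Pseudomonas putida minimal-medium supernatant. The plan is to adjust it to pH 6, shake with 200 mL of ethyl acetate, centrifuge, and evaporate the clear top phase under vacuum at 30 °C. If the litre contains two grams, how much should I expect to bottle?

Heat damage is the usual fear, but evaporation at 30 °C is gentle. Look instead at the moment when you take one portion and abandon the rest. A small discarded region can carry a large share of a target. Crab physiologists meet this when a hormone-rich scrap tears from an organ during dissection, leaving it apparently emptied.

Your scrap is the interphase between the liquids, which is moderate at pH 6 and probably holds rhamnolipid among proteins. You may bottle only around a gram, although the evidence is too thin for a close estimate.

Lower the pH to 3.0, where this layer is slight, and stop there, because it becomes heavy at pH 1. Don't judge success by the spent water, which can be over 98% depleted in all these cases. Assay the solvent phase by HPLC, multiply by its measured volume, and keep any interphase until your two grams are accounted for.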